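Why might repeated measurements agree and still mislead? One antibody consistently undercounts the immune receptor Siglec-1, because sugars on the same cell engage the receptor and limit access. Running more tubes only reproduces the shortfall, whereas removing those sugars raises staining.

Likewise, vesicles can repeatedly fail to stain for a protein's precursor, although they contain the protein and no cleaved form is detectable. Folding or a partner possibly blocks detection. Both measurements depend on exposure as well as amount.

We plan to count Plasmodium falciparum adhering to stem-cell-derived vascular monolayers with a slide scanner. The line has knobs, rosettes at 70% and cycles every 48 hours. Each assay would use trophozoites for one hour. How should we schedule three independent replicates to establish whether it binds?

Every replicate would test an already surrounded surface, and so could repeat the same underestimate.

| Target | Cover | Misreading |
|---|---|---|
| Siglec-1 | Sugars | Little receptor |
| Precursor | Possibly fold or partner | Cleaved protein |
| Parasite adhesin | Probably rosetted cells | No adhesion |

Removing the cover fails here, because purified mature parasites aggregate. Earlier contact may help, but results vary across labs and these monolayers are untested, so first compare both starts.

Allow two assay days per replicate. On the first, add unpurified rings, which cannot yet rosette, at 5% parasitaemia and 1% haematocrit without heparin. After overnight maturation, spare the weak attachments by inverting the slide on supports in warm, bicarbonate-free RPMI for 30 minutes, then fix, stain and scan.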